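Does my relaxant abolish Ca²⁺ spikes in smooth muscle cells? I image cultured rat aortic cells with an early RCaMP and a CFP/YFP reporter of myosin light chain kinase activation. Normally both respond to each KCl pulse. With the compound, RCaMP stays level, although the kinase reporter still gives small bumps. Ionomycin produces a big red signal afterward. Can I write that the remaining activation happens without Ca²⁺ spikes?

Not yet. That kinase depends on Ca²⁺/calmodulin, so its bumps are a reason to suspect spikes you cannot see. Your RCaMP has a Kd of roughly 1 μM. It readily reports an ionomycin flood but can overlook modest rises.

Transfect sister coverslips with RCaMP and YC-Nano50 (Kd around 50 nM). Leave the kinase reporter out, as it would contaminate YC-Nano50's CFP/YFP signal. Repeat the same KCl schedule with and without compound, adding it ahead of the first pulse and to every wash.

Subtract background and plot yellow/cyan and red intensity relative to baseline. Once both track all the control pulses, use YC-Nano50 to score both conditions. Look for rises that follow each pulse, recover, and exceed those from buffer alone.

If they appear while RCaMP stays level, report persistent spikes, measured in parallel cells. Don't infer normal amplitude, because this sensor saturates and buffers Ca²⁺. If nothing appears, test whether ionomycin can raise its ratio further, since resting Ca²⁺ in your cells might already saturate it.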